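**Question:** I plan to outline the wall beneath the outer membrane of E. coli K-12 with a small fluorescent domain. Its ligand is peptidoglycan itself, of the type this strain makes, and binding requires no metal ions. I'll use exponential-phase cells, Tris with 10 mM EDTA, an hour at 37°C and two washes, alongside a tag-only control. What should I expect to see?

**Best answer:** You are disturbing an envelope before measuring binding, which raises the question of whether the target will still be there. Treatments that open a barrier can also carry off whatever is loosely attached to it. With S-layer homology domains, for instance, EDTA can turn a labelled species dark, probably by removing surface ligands, so surveys of their binding range need untreated cells.

That failure requires a target in the disrupted layer, or binding that depends on the cations removed. Yours is a covalently linked mesh underneath, which EDTA doesn't extract, and your probe needs no metals.

Permeabilisation is therefore the right approach. Expect fluorescent outlines wherever the outer membrane opens enough to admit the probe, and little signal from the tag alone. Run it as written.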